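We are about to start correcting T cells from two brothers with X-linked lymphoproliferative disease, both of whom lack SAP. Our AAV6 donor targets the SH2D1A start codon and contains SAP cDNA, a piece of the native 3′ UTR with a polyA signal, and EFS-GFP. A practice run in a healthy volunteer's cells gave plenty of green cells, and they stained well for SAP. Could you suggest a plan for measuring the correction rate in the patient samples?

Change the donor before using those samples. At SH2D1A, a downstream EFS-GFP cassette can give abundant green cells with essentially no SAP, and neither a polyA nor a UTR fragment reliably protects you. Suppression of the native promoter is the suspected cause, although the evidence is slim. Your practice run cannot settle this, because the volunteer's own SAP can mask failure.

1. Build SAP cDNA without its stop codon, followed by P2A, GFP, WPRE and polyA, with no internal promoter. Use arms of about 850 bp and stay below about 4.7 kb. Expect this layout to give normal SAP levels in green cells, since one transcript encodes both.
2. Pilot it on a small patient aliquot, alongside your existing donor if you wish. Include healthy, unedited and donor-only controls.
3. Stain for SAP and compare intensity with healthy cells. Report the background-corrected SAP-positive fraction as your correction rate.
4. Divide that by the GFP-positive fraction. Use GFP as a substitute only if the ratio is near one. Otherwise, check integration with one primer outside the homology arm.
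5. Confirm function in bulk and GFP-positive cells.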